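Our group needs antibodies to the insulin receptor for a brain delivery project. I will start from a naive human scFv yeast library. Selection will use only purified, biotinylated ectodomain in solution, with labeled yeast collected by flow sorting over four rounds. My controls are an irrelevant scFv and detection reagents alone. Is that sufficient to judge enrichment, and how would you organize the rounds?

Yes, and the deciding detail is that your library will only ever be selected on soluble, purified receptor. Had it been sorted on tissue membranes and been headed for cell panning, I would ask you to check for matrix binding or subtract on target-cell matrix from the start. Immune lamprey pools against brain microvessel membranes can begin with about triple the recovery on decellularized matrix that they give on cells, which an irrelevant clone fails to flag. Your tubes contain neither matrix nor a decellularized surface.

Induce enough yeast to oversample the library, incubate with excess ectodomain, and wash cold. Stain for biotin and the display tag, then collect double-positive yeast using gates drawn from your controls. Keep the first gate generous to preserve rare clones, and lower the antigen concentration in later rounds.

Run both controls each time, switching detection reagent if the reagent-only population grows. Once an antigen-dependent population is clear, isolate clones and measure their binding curves. Start the campaign with the controls you have.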